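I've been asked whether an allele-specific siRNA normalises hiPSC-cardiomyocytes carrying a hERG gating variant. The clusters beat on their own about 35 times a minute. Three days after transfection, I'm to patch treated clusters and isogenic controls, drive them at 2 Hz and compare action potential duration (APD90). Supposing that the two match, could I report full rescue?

Every number would come from cells being acted on by the measuring procedure. When that happens, even the controls give an altered baseline, however healthy they look. Calcium indicators used to watch certain mouse neurons can make those very neurons more excitable.

Here the stimulator takes over the timing of each beat. Overdrive pacing can conceal an APD difference between isogenic lines, probably by firing before late-diastolic voltages separate. Whether it would conceal a defect left over after siRNA is only my suspicion, but if so, I'd mistake partial rescue for a cure. There's also a peculiarity of fast rates: long-APD clusters tend not to follow, so the least rescued ones could drop out.

I'll add mock-treated variant clusters to establish the defect. In all three groups, I'll first record two unstimulated minutes with no holding current, and analyse APD90, take-off voltage and upstroke velocity. Cycle lengths must be checked too, as slower beating usually lengthens APD. Then I'll pace at 1 Hz, and slower where possible, noting the fraction captured. Full rescue should bring the spontaneous measurements back to control values as well as the paced ones.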